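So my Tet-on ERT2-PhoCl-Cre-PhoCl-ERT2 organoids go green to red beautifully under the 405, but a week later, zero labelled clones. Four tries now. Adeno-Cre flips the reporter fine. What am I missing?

Probably the release step, because this layout can photoconvert without recombining. Going red means PhoCl has been cut, but the pieces still have to fall apart, and your Cre must shed both ERT2s to get into the nucleus efficiently. If only 20% of modules let go, just 4% of the Cre is free. The other candidates are too little fusion protein in the stem cells, or loss of the illuminated cells through differentiation or 405 damage. Adeno-Cre clears the reporter itself.

I'd rebuild as Cre-PhoCl-ERT2-ERT2, using full-length Cre with a free N-terminus and a short glycine-serine linker between the ERT2s, so one cut removes both anchors. Limit leak with a 24-hour dox pulse, titrated from about 50 nM, then wash out and illuminate promptly. Compare with dox alone at day six.

The cause isn't certain, so meanwhile give your dox-induced organoids 1 µM 4-hydroxytamoxifen overnight in the dark, with a dox-only control. That bypasses PhoCl, so labelled clones point to release or light damage. No clones points to expression or the Cre itself, in which case sort the brightest green cells, regrow and retest, then recheck the construct if that fails.

Alongside, illuminate some whole organoids and look at 48 to 72 hours. Labelled cells that later vanish mean you're hitting short-lived cells, so target crypt regions or young cysts. If you see death, lower the power.

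For poor release in this line, induce for 48 hours and give several exposures about 30 minutes apart.

Other fallbacks are PhoCl2c or a blue-light split Cre such as PA-Cre. For random sparse clones, titrated tamoxifen may be all you need.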